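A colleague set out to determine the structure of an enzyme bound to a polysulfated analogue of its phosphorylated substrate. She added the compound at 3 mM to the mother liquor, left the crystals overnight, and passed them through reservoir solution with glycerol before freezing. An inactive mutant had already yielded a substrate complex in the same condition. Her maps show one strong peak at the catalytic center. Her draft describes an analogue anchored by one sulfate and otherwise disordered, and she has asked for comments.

The draft risks reporting a binding mode for a compound that is not there. An isolated tetrahedral peak is more readily explained by free sulfate or phosphate.

The mutant complex offers little reassurance. Phosphate groups can take up protons where sulfate esters remain charged, so the analogue may need protonated carboxylates around it when the substrate does not. Its potency can differ by about two orders of magnitude within a few pH units. The ligand-free glycerol rinse could also have removed whatever did bind. I recommend repeating the experiment as follows.

1. Find the pH at which the compound inhibits best, since this matters most. Use one substrate concentration and measure IC50 at intervals from the crystallization pH to far beyond the activity optimum.

2. Determine Km at those values too. If inhibition is competitive, calculate Ki = IC50/(1 + [S]/Km). The fraction bound at ligand concentration [L] is about [L]/([L] + Ki), although crystal packing and competing ions may reduce it.

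3. Keep the growth condition, but transfer the crystals into a newly made solution at the most favorable pH they withstand. Buffer it heavily, for example at 0.6 M, so that residual mother liquor and the compound cannot alter the pH.

4. Include almost as much analogue as will dissolve, and begin with soaks of 10–25 minutes.

5. Match the cryoprotectant to the soak in pH, buffer and analogue concentration. Should the crystals suffer, reduce the time or use intermediate pH steps.

6. Require omit density for the complete molecule, oriented by a distinctive substituent. If it is missing, reconsider pH before extending the soak or cocrystallizing.

Support for this procedure is narrow, and removing growth salts may contribute when it works. Her inhibition curves will show whether pH matters here. Tight binding in the growth condition would make a shift unnecessary.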